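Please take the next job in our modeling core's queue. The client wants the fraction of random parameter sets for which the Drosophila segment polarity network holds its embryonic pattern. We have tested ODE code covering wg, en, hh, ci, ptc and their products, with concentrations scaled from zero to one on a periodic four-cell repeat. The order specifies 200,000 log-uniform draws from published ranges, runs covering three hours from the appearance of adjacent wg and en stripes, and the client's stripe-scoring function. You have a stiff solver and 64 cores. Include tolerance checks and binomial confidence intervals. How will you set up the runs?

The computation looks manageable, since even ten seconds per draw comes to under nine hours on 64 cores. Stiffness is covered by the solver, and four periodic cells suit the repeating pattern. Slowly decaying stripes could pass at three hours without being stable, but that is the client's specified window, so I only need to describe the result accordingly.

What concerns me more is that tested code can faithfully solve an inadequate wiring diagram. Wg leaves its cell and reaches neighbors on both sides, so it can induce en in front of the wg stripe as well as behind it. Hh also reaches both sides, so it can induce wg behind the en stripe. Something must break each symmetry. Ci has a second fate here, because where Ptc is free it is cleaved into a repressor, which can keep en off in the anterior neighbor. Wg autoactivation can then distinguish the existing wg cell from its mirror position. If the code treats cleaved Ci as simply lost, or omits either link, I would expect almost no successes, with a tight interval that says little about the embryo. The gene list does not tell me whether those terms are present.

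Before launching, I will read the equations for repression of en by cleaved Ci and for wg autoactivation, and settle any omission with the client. Even a correctly wired repressor can act only if it is present, so what does everything besides the stripes start at? The order does not say. With zeros, Wg could switch on en in the wrong neighbor before cleaved Ci accumulates, and feedback could lock that error in. Embryos already express ci and ptc by this stage, and their modeled levels depend on the parameters, so no single background suits every draw.

For each of the 200,000 sets, I will use a root finder to obtain the steady state of ci, ptc and their proteins, including cleaved Ci, with En and Hh absent. Those values go into every cell except the en cell, where they stay zero. I will seed the adjacent stripes at one, leave hh at zero and score at three hours. Because I cannot predict the size of the effect, I will also run each set from a zero background. Both fractions will carry 95% Wilson intervals, with a subset repeated at hundredfold tighter tolerances.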